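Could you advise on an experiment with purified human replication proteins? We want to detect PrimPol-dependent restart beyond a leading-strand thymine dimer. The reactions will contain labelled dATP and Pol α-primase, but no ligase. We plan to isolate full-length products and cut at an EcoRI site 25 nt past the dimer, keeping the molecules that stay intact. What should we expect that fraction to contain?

Size the nascent strands in that fraction before you call it re-primed. It should contain daughters whose gaps cover the site, but it may contain lagging-strand daughters too. With budding yeast proteins and no ligase, some of these survive a BamHI cut 20 nt past a dimer and inflate the apparent restart. For human proteins and your enzyme, that is a risk to check.

Run the digest on a native gel, then in a denaturing second dimension. Look for a stalled strand plus a restart strand, and take Okazaki fragments as the sign of lagging-strand daughters. The stalled and restart strands should disappear with undamaged DNA and when replisome activation is prevented. Omit PrimPol separately to test its contribution.

In yeast reactions, a BamHI, PmlI and AgeI mix reaching about 85 nt clears nearly all the contamination, though it sacrifices any shorter gaps. PrimPol's gaps could well be shorter. Begin with your single cut, and try extra sites only if Okazaki fragments obscure the answer and you can afford that loss.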